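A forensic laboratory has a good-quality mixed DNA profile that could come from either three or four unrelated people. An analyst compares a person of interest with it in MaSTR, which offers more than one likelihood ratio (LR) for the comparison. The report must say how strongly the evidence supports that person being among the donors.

Report the Overall LR under each plausible contributor number.

1. Why does this figure answer the question? Although labelled "sub-sub-source", it averages whole-profile LRs across all positions the person could occupy.

2. What is wrong with choosing the Simple, or "sub-source", LR? It combines loci without tracking position. With a surplus contributor, expect it to put non-donors above 1, while Overall generally leaves them near or under 1.

3. How can you verify this? The evidence is narrow, so analyse known mixtures with one extra contributor and compare both figures for non-donors.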